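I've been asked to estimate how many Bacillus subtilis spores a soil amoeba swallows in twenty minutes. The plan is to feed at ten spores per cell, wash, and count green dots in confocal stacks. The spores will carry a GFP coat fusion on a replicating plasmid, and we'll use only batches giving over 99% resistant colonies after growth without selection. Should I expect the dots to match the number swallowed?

Plasmid loss is what everyone will ask about, but our acceptance rule already excludes batches with appreciable loss.

What bothers me is that we verify the start of a process and rely on its end. Anything that drops out between those points gets silently included among the successes. Malaria researchers meet this when they count cysts in mosquito guts: in hot conditions, many of those infections never reach the salivary glands, so the count exaggerates infectiousness.

My equivalent of the cyst is the resistance marker. A visible dot also needs the mother cell to make the fusion, and the protein to mature and stay on the coat. If I overestimate labeling, I'll miss swallowed spores and underestimate the amoeba's appetite.

I therefore suspect that the dots will fall short. Exosporium fusions on plasmids can leave plenty of Bacillus spores dark at better than 99% retention, whereas single chromosomal copies light over 90%, more dimly. With the cause unknown, I can't assume those figures for our coat protein. I'll integrate the fusion at the amylase locus and check that it's bright enough for our confocal. Before each feeding, I'll choose 300 spores in transmitted light and score them against untagged ones to get the actual labeled fraction.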